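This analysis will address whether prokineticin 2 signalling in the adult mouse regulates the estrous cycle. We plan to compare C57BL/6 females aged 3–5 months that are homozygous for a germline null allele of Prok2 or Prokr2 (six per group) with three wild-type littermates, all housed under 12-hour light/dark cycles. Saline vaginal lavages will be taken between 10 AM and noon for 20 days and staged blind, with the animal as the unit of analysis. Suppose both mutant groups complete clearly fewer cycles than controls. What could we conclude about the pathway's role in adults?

Let's put two timescales on the board. We measure cycles at 3–5 months, but these genes have been absent since conception. GnRH neurons migrate from the nose into the forebrain over roughly embryonic days 11–16, and that journey depends on olfactory structures that need Prok2 and Prokr2. Homozygous nulls have underdeveloped olfactory bulbs and a severe shortage of hypothalamic GnRH neurons, a Kallmann-like condition. Adult signalling could matter too, since Prok2 is an output of the circadian clock that times the LH surge, but the developmental failure comes first.

Could there be enough reserve? A mouse has roughly 800 GnRH neurons, and something like a tenth to a third can sustain some reproductive function. We might worry that even losing one gene copy impairs development, but that reserve should largely protect heterozygotes, and we have none in this comparison. In our homozygotes, the loss is severe enough to exhaust it.

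Now we can compare the expected counts. At 4–5 days per cycle, controls should complete roughly three to five cycles in 20 days. Mutants will probably complete few or none, with low gonadotropins, immature ovaries and uteri, and perhaps no vaginal opening to lavage. The readout is already near zero from development alone, leaving almost no room to see an adult contribution. Agreement between ligand and receptor mutants doesn't help, because they share the defect.

We could therefore conclude that the pathway is needed for normal reproductive function, but not that it regulates the adult cycle. The likeliest explanation is congenital GnRH deficiency, which we can check with GnRH neuron counts and ovarian histology. To test the adult role, we should let females mature and establish cycles, then delete a floxed gene inducibly or give a receptor antagonist, comparing cycles and LH surges with baseline and matched treatment controls.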